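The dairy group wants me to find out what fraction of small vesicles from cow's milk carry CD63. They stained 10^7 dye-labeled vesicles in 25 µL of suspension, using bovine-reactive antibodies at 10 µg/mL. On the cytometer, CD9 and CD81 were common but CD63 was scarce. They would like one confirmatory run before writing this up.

Most people would double the CD63 antibody and trust an unchanged answer. Yet a small reaction can undercount CD63 around fourfold despite that doubling, with CD9 and CD81 looking normal. Whether milk vesicles behave this way needs checking. For every marker, I'll compare 25 and 100 µL, using 10^7 and 2.5 × 10^6 vesicles at 2.5–20 µg/mL, with dose-matched isotypes. If more room or fewer vesicles raises the percentage, their stain was incomplete. I'll report from a condition that neither change, nor more antibody, improves.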